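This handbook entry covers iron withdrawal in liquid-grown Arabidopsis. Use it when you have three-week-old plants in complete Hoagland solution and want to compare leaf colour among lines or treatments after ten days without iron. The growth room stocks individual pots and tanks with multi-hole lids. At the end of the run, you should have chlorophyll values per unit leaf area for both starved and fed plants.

1. **Allow one plant per 400 ml.** This is the main decision. Filling every hole in a lid may seem a quick way to remove residual iron, but it weakens symptoms. Iron starvation turns on IRT1 and NRAMP1, which between them bring in manganese and zinc, and these metals appear to intensify yellowing. Crowded plants accumulate less of them. When shelves are full, 100 ml per plant is acceptable.
2. **Record the manganese and zinc available to each plant.** Multiply concentration by solution volume and divide by plant count. Keep this equal in all groups, or a difference in stocking may pass for a phenotype. Gain replicates by setting out more pots.
3. **Remove only iron from the recipe.** Lowering manganese and zinc together keeps leaves greener. Maintain sulphate as well, because a sulphur shortage can suppress the uptake response, although this effect varies.
4. **Renew every pot on the same days.** We do not know how renewal affects symptoms. Leaving solution unchanged to drain its iron risks draining the other two metals.
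5. **Grow iron-fed controls at identical density.** They show how much pigment the plants would otherwise have.
6. **Assay young leaves produced after transfer.** Older leaves developed while iron was available. Extract discs in pure acetone, in darkness to protect the pigment. From absorbances at the stated wavelengths in nanometres, calculate 7.05 × A661.6 + 18.09 × A644.8 to get µg/ml of chlorophyll. Multiply by millilitres of extract and divide by the area sampled.
7. **Investigate poor yellowing by counting plants first.** Then analyse leaves for manganese, zinc and iron, because colour alone cannot demonstrate iron contamination.
8. **Try several densities in any new setup.** Select one from the chlorophyll readings. This guidance rests on limited work with a single accession in short days and may not apply to soil or grasses.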